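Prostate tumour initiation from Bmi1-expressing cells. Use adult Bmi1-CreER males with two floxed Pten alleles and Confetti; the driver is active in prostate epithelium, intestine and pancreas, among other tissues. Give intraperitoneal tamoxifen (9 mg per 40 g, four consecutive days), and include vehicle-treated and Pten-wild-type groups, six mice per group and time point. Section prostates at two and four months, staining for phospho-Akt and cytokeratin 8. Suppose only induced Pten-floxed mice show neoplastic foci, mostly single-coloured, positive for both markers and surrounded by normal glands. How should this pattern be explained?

Your tamoxifen will also delete Pten in intestine, pancreas and perhaps some stromal cells, so it is fair to ask whether those changes drive the prostate lesions. To overturn your reading, they would have to make the epithelium neoplastic without its own Pten loss being the trigger. A circulating influence should act broadly, and a mutant stromal patch should recruit neighbouring cells regardless of colour. You instead have discrete, mostly single-coloured epithelial foci with activated Akt among normal glands. Outside effects might modify growth, but are unlikely to explain initiation.

A single colour also need not mean a single founder, since neighbours can match by chance. That could explain occasional foci, but several founders would often give mixed colours, so it is unlikely to explain most.

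I would read this as clonal initiation from Bmi1-expressing prostate epithelial cells that lost Pten, activated Akt and expanded locally. Your controls argue against tamoxifen alone or leaky Cre, and Pten staining would confirm loss within the foci. Cytokeratin 8 shows that the lesions are luminal in phenotype, although it does not establish that their founders were luminal.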